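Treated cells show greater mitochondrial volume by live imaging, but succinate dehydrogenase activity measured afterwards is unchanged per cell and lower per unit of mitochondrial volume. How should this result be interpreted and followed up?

Mitochondria may have enlarged without adding SDH. The lower activity per volume follows arithmetically, so it doesn't by itself show inhibition.

If you used MitoTracker Green, it can lower SDH activity despite washing and might mask a rise. Check in your cells by assaying both groups with and without dye. If it interferes, switch to matrix-targeted GFP throughout.

Inspect the stacks. Rounder, wider mitochondria suggest swelling, while more tubule length at normal width suggests growth. Brighter labelling can also inflate segmented volume, so confirm with TOM20 staining, and check that the SDH reaction is still linear, since saturation could hide an increase.

Then blot for SDHA, SDHB and citrate synthase, loading equal cell numbers. No change favours swelling, which I'd follow up with TMRM. More citrate synthase with unchanged SDH suggests growth that leaves complex II behind. If all three rise, suspect inhibition or faulty assembly, and measure succinate-driven respiration in unlabelled, permeabilised cells with rotenone.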